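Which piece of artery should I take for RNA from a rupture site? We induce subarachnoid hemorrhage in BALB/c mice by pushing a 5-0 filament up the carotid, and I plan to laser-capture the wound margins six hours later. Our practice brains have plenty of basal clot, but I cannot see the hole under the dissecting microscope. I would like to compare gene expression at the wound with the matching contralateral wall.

Most people would take the bifurcation shown in diagrams, but you could end up sequencing unpunctured wall. In C57Bl/6 mice, the filament usually appears to exit earlier, where the internal carotid bends sharply just inside the skull. Location varies among animals and probably with strain or filament size, so map yours by leaving the filament in freshly euthanized BALB/c pilots and exposing its exit.

For RNA, freeze the whole artery from the carotid canal's inner opening to past the bifurcation. Cryosection from the canal end, and capture only around a confirmed breach.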